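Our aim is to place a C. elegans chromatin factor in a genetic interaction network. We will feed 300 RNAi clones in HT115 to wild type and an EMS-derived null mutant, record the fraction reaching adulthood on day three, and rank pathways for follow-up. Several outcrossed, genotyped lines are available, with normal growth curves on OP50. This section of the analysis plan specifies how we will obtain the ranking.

The ranking could describe the wrong gene. RB2355, for instance, carries a background copper-importer mutation that scarcely affects growth on OP50 but greatly slows it on HT115 alone.

We will therefore first time each line, wild type and an independent null to mid-L4 on OP50 and pure empty-vector HT115, watching for at least five days. We will use bleached eggs, since 1% OP50 can obscure the defect. After selecting a line that matches the independent null, we will revisit the scoring day, compare each clone with the same genotype on empty vector, and rank pathways using hits confirmed in both alleles.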